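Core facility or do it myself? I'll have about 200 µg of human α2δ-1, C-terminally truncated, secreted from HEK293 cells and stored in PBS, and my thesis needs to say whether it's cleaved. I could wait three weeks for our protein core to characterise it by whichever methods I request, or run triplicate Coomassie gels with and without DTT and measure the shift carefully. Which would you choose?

Your second option uses mobility as a stand-in for mass. When a treatment affects mobility in its own right, the stand-in is off by the same amount every time, and replicates just make the error convincing. You could get three matching shifts and wrongly write that δ had been released.

Your type of construct drops from around 200 to 180 kDa with DTT even when it's mostly uncleaved. Why is an open question, but neither "it went down" nor "it went down by enough" demonstrates cleavage.

Use the core, and request two things. Ask for a δ-specific blot, where signal in the reduced main band indicates uncleaved protein. Ask also for intact masses with and without reduction. A cleaved main species should get lighter by about 11 kDa plus glycans, while an uncleaved one will match within about 0.1 kDa.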